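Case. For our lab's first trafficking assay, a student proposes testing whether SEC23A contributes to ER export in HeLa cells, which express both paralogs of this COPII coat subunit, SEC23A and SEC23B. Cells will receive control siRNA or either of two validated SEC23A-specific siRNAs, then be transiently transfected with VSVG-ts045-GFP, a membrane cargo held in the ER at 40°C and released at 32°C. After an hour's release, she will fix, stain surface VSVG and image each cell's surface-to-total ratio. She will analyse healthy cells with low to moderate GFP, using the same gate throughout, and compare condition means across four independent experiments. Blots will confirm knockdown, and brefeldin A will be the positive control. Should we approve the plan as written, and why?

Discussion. Is an hour so long that slowed cells would catch up? As I remember VSVG kinetics, leaving the ER and leaving the Golgi each take something like half an hour. Treating these as successive first-order steps puts about 60 percent on the surface at an hour, falling to about 40 percent if ER export is halved. That leaves a usable window. Two validated siRNAs and the blots reasonably cover off-target effects and failed depletion, while brefeldin A shows that a block is detectable.

What I cannot assume is that losing SEC23A halves the export rate in every cell. SEC23B remains, and the paralogs can largely do the same job. Suppose normal capacity is 100 units and knockdown leaves 50. A cell presenting 20 units of cargo may export normally either way, whereas one presenting 90 would build a queue only after knockdown. Those numbers are illustrative, but transient expression easily spans tenfold or more, and the temperature shift releases the accumulated cargo all at once.

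That makes me look again at the gate. Choosing low to moderate GFP is normally sensible, because heavy expression can stress cells and overload trafficking. Here it may select precisely the cells in which SEC23B is sufficient. Using the same gate throughout would not help, and brefeldin A would still work because it blocks traffic at any load. She could get a clean negative with every control passing.

Simply switching to the brightest cells would be no better, since controls might be overloaded too. Fortunately, she already measures total GFP in every cell, so she can examine load without extra samples.

I would approve it with a change to the analysis. She should retain healthy cells across the whole expression range, using exposures that do not saturate, and compare surface-to-total ratios in predefined, matched GFP bins, with the four experiments as replicates. I am only moderately confident that a defect will emerge at higher loads, but quite sure that a negative from the original gate could not exclude a contribution from SEC23A.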